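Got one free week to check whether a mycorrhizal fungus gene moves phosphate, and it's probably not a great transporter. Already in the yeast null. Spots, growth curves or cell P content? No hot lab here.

Go with growth curves, because a small uptake advantage compounds over generations, and run spots as a cheap backup. Do both with and without 1 mM glycerol-3-phosphate (G3P). A weak transporter may fail as the cell's only phosphorus supply, yet show when G3P supports basal growth. This may not help every protein. Save cell P for confirmation in 1 mM G3P plus 1 mM phosphate.

1. On days one and two, grow three transformants each of your construct, empty vector and a positive control such as PHO84 in selective medium with 1 mM G3P. If your null carries GAL1-driven PHO84, galactose also works. Test on glucose, so your gene needs a promoter active on glucose.

2. On day three, wash twice and starve without any phosphorus for four to six hours to reduce stored polyphosphate.

3. Inoculate at OD600 0.03 into 0, 0.05, 0.2, 1, 5 and 10 mM phosphate at about pH 5.8. Keep the high end, where a poor transporter is likeliest to show. Spot tenfold dilutions on matching agarose plates the same day, adding filter-sterilised G3P after cooling.

4. Follow growth at 30°C for three to four days. Compare rates after the first few doublings, which even empty vector can manage on reserves. G3P feeds empty vector too, so score the advantage over it.

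A phosphate-dependent advantage in all three transformants is good indirect evidence of transport. An equal advantage on G3P alone is not, and one late riser is probably a suppressor. If only PHO84 rescues in both series, call it inconclusive, because the protein may not reach the plasma membrane. A GFP fusion would be the next check.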